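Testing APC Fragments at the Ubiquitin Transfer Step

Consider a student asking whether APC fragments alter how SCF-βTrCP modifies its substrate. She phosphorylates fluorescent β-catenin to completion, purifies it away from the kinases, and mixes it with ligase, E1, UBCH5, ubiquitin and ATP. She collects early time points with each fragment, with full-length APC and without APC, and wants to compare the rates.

A hasty result based only on the longest chains could mistake shorter chains for less modified substrate. Count everything above the di-ubiquitylated band, divide by total β-catenin signal, and compare initial slopes with the no-APC reference as usual.

Partial GSK3 inhibition is useful when phosphorylation occurs in the assay and AXIN1-bound kinases work fast enough to mask APC's contribution. Here the substrate is already phosphorylated and the kinases have been removed, so there is no phosphorylation to slow. The existing time courses answer her question about ubiquitin transfer.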